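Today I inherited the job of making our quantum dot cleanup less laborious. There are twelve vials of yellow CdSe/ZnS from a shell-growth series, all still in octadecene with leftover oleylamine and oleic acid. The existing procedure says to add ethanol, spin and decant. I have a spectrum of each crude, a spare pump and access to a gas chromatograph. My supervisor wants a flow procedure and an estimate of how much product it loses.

My first thought was to precipitate with ethanol and catch the solids on beads. But those agglomerates have no particular tendency to adhere, and ethanol leaves the beads holding less oil. I need that oil, because a film of it is what keeps dots on a hydrophobic surface. So I will load under methanol, which forms a second liquid phase with the crude. The oleylamine should help the film spread.

I will start by shaking crude and beads with methanol under UV light. I want fluorescent beads. Loose flocs or floating drops would mean that I must fix the wetting before going further.

Then I will pack 24 mL of nonporous, octadecyl-silanized glass beads, 70–110 μm across. To size the washes, I will inject dye and find VE, the volume by which 99.5% of the integrated signal has come out.

After conditioning with methanol, I will introduce 2 mL of crude along with more methanol, no faster than 10 mL/min. If the bright band passes three quarters of the bed, I will reduce the next load.

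The washing order matters. About 2 VE of methanol goes first, drawing impurities from the captured film. Then comes about 0.5 VE of ethanol. Its greater miscibility with oil and ligands is useful at this stage, although I must shorten the wash if dots appear downstream. I will elute with hexane and keep the fluorescent portion.

My recovery will be product absorbance times product volume, divided by feed absorbance times feed volume, using first-exciton peaks corrected for dilution. For removal, I will evaporate the waste, dry the residue overnight at 100 °C and divide its mass by the crude mass. I will also check quantum yield and run GC for ligands.

I should budget for losing about a fifth. That estimate has a narrow basis, so I will confirm it on one vial before committing the rest.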